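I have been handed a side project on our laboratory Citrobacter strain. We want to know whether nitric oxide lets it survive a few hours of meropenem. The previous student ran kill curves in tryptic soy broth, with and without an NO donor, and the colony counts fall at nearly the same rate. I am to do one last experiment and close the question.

The usual finish would be more donor in the same broth, but rich medium seems to let enteric cells retain the proton motive force that killing depends on, even under NO. I will instead repeat the same dose in minimal salts with 0.4% glucose, alongside broth. Both get a nonlethal CCCP control, about 50 µM, to show that depolarization can protect, and a DiSC3(5) potential reading after 15 minutes of NO. Greater depolarization and survival in glucose would mean medium-dependent tolerance. I am extrapolating to this species and drug, so the comparison must decide.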